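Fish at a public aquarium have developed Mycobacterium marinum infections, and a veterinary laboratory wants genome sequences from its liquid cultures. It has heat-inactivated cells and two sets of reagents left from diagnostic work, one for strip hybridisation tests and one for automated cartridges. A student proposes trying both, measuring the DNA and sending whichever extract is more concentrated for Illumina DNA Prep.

**What would a quick choice by concentration get wrong?**

It could favour an unusable extract. With tuberculosis cultures, Xpert cartridge buffer can give high yields that fail library preparation. Each reagent needs a functional test.

**The strip kit, GenoLyse, is alkaline. Should it be dropped because tagmentation requires double strands?**

No. Purified tuberculosis extracts can rival CTAB extracts, although the reason is unsettled. Use saline-washed, DNase-treated cells and extend the kit's 95°C step to ten minutes. Centrifuge for ten minutes at 21,000 × g. Chill 190 µL of supernatant with 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol at −20°C for an hour. Centrifuge for ten minutes at 4°C, wash in 70% ethanol, dry and take up in 20 µL of water. Finish with one volume of AMPure XP beads.

**How can the student tell whether it works for this species?**

The tuberculosis evidence is modest and may not transfer. The student should amplify a mycobacterial target near 600 bp, then sequence a few positive extracts beside CTAB controls, comparing library concentration, fragment length, mapping and depth.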